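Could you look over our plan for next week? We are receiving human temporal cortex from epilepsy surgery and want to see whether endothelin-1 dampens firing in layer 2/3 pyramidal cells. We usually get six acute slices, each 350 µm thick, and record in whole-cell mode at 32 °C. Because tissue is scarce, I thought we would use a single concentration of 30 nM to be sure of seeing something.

You might well see silence, but you couldn't attribute it to neuronal receptors. Endothelin-1 contracts vessels in cut tissue, and as little as 1 nM can unsettle a recording and wipe out spiking. Spend your first slices finding a dose the vessels tolerate.

1. Assign one fresh slice each to 50, 100 and 200 pM. These require 25, 50 and 100 µL of 100 nM peptide per 50 mL.
2. Image a large vessel near your cell before and during perfusion. Reject doses that narrow it or displace tissue.
3. Take the highest remaining dose that preserves series resistance within 15% for half an hour, even if firing barely changes.
4. Divide the other slices between that dose and time-matched vehicle. Measure spike frequency and threshold current using 500 ms pulses from 0 to 500 pA. Strong pulses should still produce spikes.

My guess of 200 pM comes from scant mouse amygdala evidence, so verify the limit and the direction of effect across donors. Later, test antagonists with and without peptide. They cannot vindicate 30 nM, because they block vascular receptors too.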